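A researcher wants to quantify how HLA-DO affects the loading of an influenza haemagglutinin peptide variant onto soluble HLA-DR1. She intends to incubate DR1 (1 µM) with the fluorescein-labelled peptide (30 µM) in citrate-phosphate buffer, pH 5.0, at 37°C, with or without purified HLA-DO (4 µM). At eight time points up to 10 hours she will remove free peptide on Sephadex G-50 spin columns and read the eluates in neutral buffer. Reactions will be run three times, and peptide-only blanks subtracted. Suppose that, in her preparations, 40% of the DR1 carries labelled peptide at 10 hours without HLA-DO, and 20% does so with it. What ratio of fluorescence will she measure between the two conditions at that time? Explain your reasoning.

The G-50 column retains free peptide and lets protein-bound peptide through, so blank-corrected fluorescence is proportional to the amount of labelled complex. Without HLA-DO, 40% of 1 µM DR1 gives 0.4 µM complex. With HLA-DO, 20% gives 0.2 µM. Both eluates are read in neutral buffer, so fluorescein has the same brightness in each, and the blanks correct for free peptide that leaks through.

HLA-DO also passes through the column, so any peptide attached to it would add to the signal. To erase the difference, it would need to carry 0.2 µM peptide, or about one peptide per twenty HLA-DO molecules, throughout the separation. However, HLA-DO is a non-classical class II protein that does not bind peptides as DR1 does, and weakly associated peptide tends to be stripped away during gel filtration. There is little reason to expect an appreciable contribution from it.

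She should therefore measure a fluorescence ratio of about 0.2/0.4 = 0.5, with HLA-DO giving half the signal seen without it.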